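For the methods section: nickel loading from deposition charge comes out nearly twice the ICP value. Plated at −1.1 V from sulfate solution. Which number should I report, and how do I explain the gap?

Report the ICP value as the nickel loading, provided the digestion was complete. The charge calculation assumes that every electron reduces nickel, but at −1.1 V in sulfate solution a substantial share goes into hydrogen evolution. Your numbers imply a current efficiency a little above 50%, which is plausible, particularly in an acidic or dilute bath.

Before finalizing, make three checks:

1. Confirm that you used two electrons per nickel, with mass equal to QM/(2F) and M of 58.69 g/mol. Using one electron gives exactly a twofold overestimate.

2. Check the ICP dilution factors and that both values refer to the same electrode area.

3. Digest a stripped electrode again in fresh nitric acid. Appreciable nickel in that digest means the first result was low and the two should be added.

You could write: "Nickel loading, determined by ICP after acid digestion, was [X] µg/cm². The deposition charge corresponded to a nominal loading of [Y] µg/cm², giving an apparent current efficiency of [100X/Y]%. The difference is attributed mainly to concurrent hydrogen evolution."

State the reference electrode, bath composition, pH and deposition time, since efficiency depends on them, and use the ICP loading for any mass-normalized activity. A nickel-free blank can support the explanation, but don't subtract its charge, because hydrogen evolves at a different rate on the growing nickel.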